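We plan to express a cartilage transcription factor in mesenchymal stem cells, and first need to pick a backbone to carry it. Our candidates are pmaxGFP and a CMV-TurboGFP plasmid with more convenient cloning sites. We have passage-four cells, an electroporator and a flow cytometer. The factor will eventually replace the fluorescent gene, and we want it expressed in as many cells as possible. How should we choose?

Your candidates differ in a part that you'll throw away, and that part feeds into the obvious measurement. When an incidental trait raises a score, its owner appears better at whatever the score was supposed to show. Fly researchers face this with the cell-death blocker DIAP1, which can enlarge gut stem cells for unknown reasons. Bigger cells have wigglier outlines, so they seem misshapen unless compared with cells of similar size.

If you simply counted green cells, reporter brightness would intrude as cell size does there, by lifting weak expressers clear of autofluorescence. You might choose the kit backbone for an advantage that leaves with its GFP.

Specifically, TurboGFP gives dimmer cells and fewer positives than its close relative in pmaxGFP, possibly because it doesn't aggregate. So transfer your TurboGFP insert, including its translation start context, into the kit backbone. Electroporate that and both originals at equimolar doses, with a nonfluorescent plasmid to set the gate, and repeat on separate days. Calculate each day's ratios of percent positive and intensity, and base your choice on the two TurboGFP plasmids.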